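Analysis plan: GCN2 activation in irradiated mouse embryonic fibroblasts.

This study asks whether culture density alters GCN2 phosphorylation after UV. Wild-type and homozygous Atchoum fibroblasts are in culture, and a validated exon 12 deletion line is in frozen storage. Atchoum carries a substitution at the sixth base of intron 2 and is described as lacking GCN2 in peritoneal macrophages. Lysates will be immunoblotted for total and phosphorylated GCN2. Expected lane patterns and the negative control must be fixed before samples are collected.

The deletion line will be thawed as the negative control. We expect total GCN2 in wild-type and Atchoum lanes, with or without UV, and neither signal in the deletion. The macrophage blank does not transfer, because Atchoum retains every coding exon and both nearly invariant donor bases, and its fibroblasts can make GCN2. The evidence is unquantified and does not establish that this protein is full-length or active.

All three genotypes will be left untreated or given 50 mJ/cm² of UV, allowed 30 minutes of recovery, and lysed directly in denaturing buffer. Each membrane will carry every genotype and treatment. Total and phosphorylated GCN2 will be probed on parallel membranes, since antibody left bound after peroxide quenching can obstruct a second probe.

Only the total blot will decide whether protein is present. An Atchoum band shared with wild type and missing from the deletion will count as residual GCN2, reported as its loading-normalized signal divided by the wild type's. A band in all genotypes will be flagged as probable cross-reactivity. If GCN2 persists, Atchoum will be analyzed separately as potentially leaky.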